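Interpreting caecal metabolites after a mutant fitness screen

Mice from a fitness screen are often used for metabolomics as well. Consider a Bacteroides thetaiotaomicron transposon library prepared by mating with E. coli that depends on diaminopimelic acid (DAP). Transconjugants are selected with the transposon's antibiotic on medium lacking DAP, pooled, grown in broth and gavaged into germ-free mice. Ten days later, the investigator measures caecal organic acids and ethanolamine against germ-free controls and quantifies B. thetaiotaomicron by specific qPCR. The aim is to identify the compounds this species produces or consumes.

Attribution requires evidence that the donor is absent. Since it usually resists the transposon's antibiotic, DAP starvation is often the sole barrier, and any survivors are harvested with the library. E. coli capable of growing in germ-free mice commonly reaches about 10⁹ cells per gram, yet leaves both recipient qPCR and uninoculated controls looking normal. The frequency, mechanism and metabolic impact of carryover remain uncertain, so each experiment needs its own check.

1. Culture the inoculum. Spread the final broth aerobically on agar with and without DAP. Growth requiring DAP suggests donor, whereas DAP-independent growth suggests escape or another contaminant. If N library cells yield no colonies, the 95% upper bound on the culturable donor fraction is about 3/N.

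2. Clean an affected library. Apply an independent counterselection tolerated by the recipient, such as gentamicin if the donor is sensitive. Reassess purity and insertion diversity.

3. Examine the mice, even when the inoculum passes, because rare survivors may expand in the gut. Existing caecal DNA is suitable for shotgun profiling or, failing that, E. coli qPCR. Run germ-free samples, extraction blanks and a donor-spiked control in parallel. Confirm detections with donor-specific markers, and use culture to distinguish living cells from residual DNA.

4. Quantify each species. With r as its read count, G as its genome size and T as total cells per gram by flow cytometry, load = T × (r/G) / Σ(r/G).

5. State what was shown. Recipient alone supports monocolonisation at a stated detection limit. Both species constitute a mixed exposure, reported with both loads. Untested mice are "animals given the library", with donor carryover not excluded.

When donor is present, acetate, formate, lactate, succinate, ethanol and ethanolamine deserve particular caution. Compare them with donor load, although absence of correlation is inconclusive. Reproducing the differences with pure wild type or a verified donor-free library is stronger evidence.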